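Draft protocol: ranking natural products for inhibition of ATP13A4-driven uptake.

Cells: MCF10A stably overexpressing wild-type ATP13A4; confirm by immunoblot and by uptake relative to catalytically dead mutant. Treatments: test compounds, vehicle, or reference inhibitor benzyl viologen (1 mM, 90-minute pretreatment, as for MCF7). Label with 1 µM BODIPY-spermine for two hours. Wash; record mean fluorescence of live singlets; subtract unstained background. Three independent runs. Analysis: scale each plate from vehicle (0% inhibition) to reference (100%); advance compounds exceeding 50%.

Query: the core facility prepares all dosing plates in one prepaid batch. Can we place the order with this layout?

What could spoil a whole prepaid batch? I'll start with the readout. Dead cells and clumps are gated out. Unstained cells cover cellular background. Some natural products fluoresce, but that affects single compounds and can be sorted out among the hits. Is the transporter active? The immunoblot and dead mutant comparison should settle that.

What does every score depend on, then? It depends on the gap between vehicle and benzyl viologen. The protocol treats that gap as all of the ATP13A4-driven uptake.

Do I know that it is? No. Benzyl viologen is used as a blocker of polyamine uptake, but that doesn't make it a direct ATP13A4 inhibitor. The conditions come from MCF7, which has its own mix of uptake routes. In MCF10A with forced expression, the compound might suppress native uptake and spare much of the added activity. It is also a redox cycler, and these cells may tolerate 1 mM differently.

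Would the planned checks reveal this? They wouldn't. They show that the transporter works, but never test whether the reference blocks it. And what happens if the block is weak? Suppose it removes a fifth of the signal. A compound removing just over a tenth would then advance, and noise would be magnified fivefold. The order within a plate would survive, but the cutoff would lose its meaning. With no block, the scale would collapse. Three runs would only repeat the problem.

Is there a better floor? Yes, the catalytically dead line already shows uptake without the added transport activity.

I wouldn't order this layout yet. I'm unsure whether benzyl viologen will fail, but the whole batch rests on it. Add vehicle-treated dead mutant wells to every plate and define those as 100% inhibition. Keep benzyl viologen as a comparator, then place the order.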